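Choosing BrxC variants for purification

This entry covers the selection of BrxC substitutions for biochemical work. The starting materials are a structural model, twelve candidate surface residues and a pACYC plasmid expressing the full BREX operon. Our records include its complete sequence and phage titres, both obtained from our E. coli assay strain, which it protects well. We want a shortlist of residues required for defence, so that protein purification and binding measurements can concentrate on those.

Transform every full-operon assembly directly into a strain known to maintain the active system. A general cloning strain may yield only inactivated copies, probably because working ones harm it. Hidden damage would make a dispensable residue look essential and put the wrong protein on the shortlist.

1. Prepare competent cells of the assay strain, because its record with the wild-type operon matters more than transformation efficiency. For an operon without such a record, transform a wild-type assembly into several strains and compare the fractions of intact, active clones.
2. Make and verify each substitution in a brxC-only plasmid. Ordinary cloning cells will do if the gene alone is harmless.
3. Amplify the mutant gene, and amplify the remainder of the operon plasmid as two overlapping fragments. Gel-purify and assemble all three. Build wild type alongside to help diagnose failures.
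4. Put the reactions into the assay strain with no intermediate host, since later transfer cannot undo damage. Recover, then select on 25 µg/mL chloramphenicol for pACYC with that marker.
5. Sequence entire plasmids from several colonies, because faults can lie anywhere in the operon. Store verified stocks in the same host.
6. If different inactivating changes keep appearing, change hosts before screening further. Damage in both wild type and mutant suggests host intolerance. Damage confined to the mutant suggests an effect of the substitution, while one recurring error suggests a faulty template or primer.
7. Titre phage on each variant, wild type, empty vector and a brxC deletion, using at least three biological replicates. Divide the empty-vector titre by each test titre to obtain fold protection.
8. Shortlist variants that lose protection despite an otherwise correct plasmid, since only these implicate the chosen residue.

Support for this host rule is limited and qualitative. Use the check in step 1 for each new system, as no strain is known to suit them all.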